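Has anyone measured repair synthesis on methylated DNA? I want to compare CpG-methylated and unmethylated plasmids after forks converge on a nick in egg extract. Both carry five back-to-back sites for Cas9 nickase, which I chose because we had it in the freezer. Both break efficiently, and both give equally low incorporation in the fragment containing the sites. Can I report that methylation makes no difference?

Switch to enzyme-free nicks protected by Tet repressor, and establish that the unmethylated plasmid is repaired before comparing anything. A five-site Cas9 cluster can leave both templates at baseline and hide a real difference. The enzyme probably stays in the way, although that remains an inference.

Clone six tet operators alternating with five Nb.BsmI sites, all nicking the same strand, one every 23 bp. Nick, gel-purify, and preincubate with repressor for an hour. Put repressor in the extract too, and give each template its own repressor-free control. I cannot vouch for this design on methylated DNA, so measure collapse separately for each: f = 2L/(L + C), using early linear and circular monomer bands.

At around two hours, extract with phenol–chloroform, as spin columns lose large repair products. Digest and express the array fragment, including products missing repeats, relative to a control fragment and the repressor-free reaction. Completion shows as signal above 1 − f/2 once replication efficiency is accounted for.

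If you stay with Cas9, use a single site, apply that baseline, and budget roughly six replicates.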